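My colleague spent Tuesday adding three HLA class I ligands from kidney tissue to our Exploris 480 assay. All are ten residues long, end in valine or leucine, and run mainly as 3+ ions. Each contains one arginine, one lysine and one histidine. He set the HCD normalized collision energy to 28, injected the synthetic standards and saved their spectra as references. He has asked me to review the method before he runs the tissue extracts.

Choosing a normalized collision energy (NCE) near the default of 30 is what nearly everyone does first, and here it is sound.

That habit can be costly when a precursor has more charges than it has arginines, lysines and histidines. The surplus proton is thought to promote backbone cleavage, so a short 3+ ion can do best in the mid-teens, around ten units below its 2+ form. Requiring five fragments does not pull such an optimum into the twenties, because several can already be strong at low energy.

I therefore counted the basic residues at all positions, omitting the N-terminal amine. Each peptide has three, and each precursor has three charges. There is no surplus proton, and the hydrophobic C-termini do not override that count. His setting sits within the normal starting range of 26 to 30.

He should proceed as planned:

1. Keep the 3+ precursors, checking in the standard injections that they dominate under the final LC conditions.
2. Leave the NCE at 28.
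3. Select at least five clear fragments of three or more residues per peptide, excluding precursor-derived ions. Surviving precursor is no reason to raise the energy.
4. Run the extracts at the same energy as the references, and compare retention times and fragment patterns.

A minority of precursors like these still gain from individual tuning. If one later proves too faint, he can infuse its standard and sweep NCE from 4 to 42 in steps of 2, taking five scans per setting in random order. He would choose the peak in the averaged fifth-ranked fragment's intensity and check that it falls on both sides. A gain of at least 1.5-fold over NCE 30, with p below 0.05 in a one-sided Welch's test, would mark a clear benefit.

I approve the method as written.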